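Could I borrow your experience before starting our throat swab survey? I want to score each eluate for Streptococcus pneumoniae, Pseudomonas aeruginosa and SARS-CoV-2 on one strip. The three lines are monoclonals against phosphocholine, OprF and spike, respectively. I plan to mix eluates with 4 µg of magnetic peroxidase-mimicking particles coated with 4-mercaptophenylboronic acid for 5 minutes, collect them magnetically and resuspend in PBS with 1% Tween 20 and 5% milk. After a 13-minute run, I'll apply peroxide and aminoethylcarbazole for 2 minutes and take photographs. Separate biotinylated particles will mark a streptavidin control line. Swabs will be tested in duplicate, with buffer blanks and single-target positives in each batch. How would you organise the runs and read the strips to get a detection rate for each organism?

Boronic acid binds diols on many microbes and host glycoproteins, so the particles provide no organism specificity. Each line's identity rests entirely on its capture antibody.

Particles might stick directly to antibody glycans, with peroxidase amplification making the background visible. Milk and Tween should suppress much of this, and buffer blanks will expose what remains, so it is unlikely to dominate. Mucins and normal flora could also compete for the 4 µg of particles and reduce sensitivity, which needs checking with targets spiked into throat eluate.

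The decisive problem is that phosphocholine is not specific to pneumococcus. It is displayed by Streptococcus mitis, Streptococcus oralis, Haemophilus influenzae and commensal Neisseria. Such organisms are present in most throats and commonly far outnumber pneumococci. The particles will label them, and the antibody will capture them through genuine antigen binding, which blocking cannot prevent. Blanks and single-target positives will look correct, and duplicates will agree, while many pneumococcus-free swabs give a positive line.

The strip as designed therefore cannot give a pneumococcal detection rate, and will probably overstate it substantially. Before the survey, that antibody should be replaced with one validated against oral streptococci and Haemophilus, or pneumococcus should be scored on a reserved aliquot by lytA PCR with a second target such as piaB. The existing line can be reported only as phosphocholine-reactive material.

For OprF and spike, a pilot with PCR-negative and spiked throat eluates should establish specificity and intensity cutoffs. Each batch should then include those matrix controls alongside the planned ones, with photographs taken at the fixed development time. Strips lacking a streptavidin line are invalid, and discordant duplicates should be repeated. Each detection rate is the number of positive swabs divided by the number with valid results, counting each swab once.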